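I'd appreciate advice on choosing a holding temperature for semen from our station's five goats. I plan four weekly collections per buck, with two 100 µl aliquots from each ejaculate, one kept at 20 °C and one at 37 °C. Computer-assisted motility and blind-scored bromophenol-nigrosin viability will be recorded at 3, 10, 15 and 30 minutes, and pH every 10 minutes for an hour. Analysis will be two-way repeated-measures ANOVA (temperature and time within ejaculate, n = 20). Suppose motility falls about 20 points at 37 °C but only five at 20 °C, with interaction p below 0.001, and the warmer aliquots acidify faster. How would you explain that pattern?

Goat semen is very concentrated, typically a few billion sperm per millilitre. Those cells break down seminal fructose and release lactic acid and carbon dioxide into a small volume with limited buffering. Metabolic rate roughly doubles per 10 °C, so at 37 °C it should run about three times as fast as at 20 °C.

The likeliest explanation is that the warm sperm are spoiling their own surroundings faster. Acid accumulates, intracellular pH falls and flagellar beating weakens, with substrate depletion and oxidative damage possibly contributing. At 20 °C, metabolism slows without the cold shock caused by rapid chilling to lower temperatures. The faster acidification fits this account, although showing that acid itself drives the loss would take a buffered comparison. Your viability scores will add detail: stable viability would suggest that sperm are slowed but intact, while a parallel decline would indicate membrane damage and death.

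Your 20 ejaculates come from only five bucks, so could the analysis be overstating the evidence? Each ejaculate is split between both temperatures, which cancels differences in baseline quality between bucks. Grouping matters here only to the extent that bucks differ in their response to temperature. That could make the exact p value optimistic, but even with just five buck averages, a 15-point gap would remain significant at 0.05 unless its standard deviation across bucks exceeded roughly 12 points. That would mean some bucks showing almost no effect and others an enormous one, which is unlikely for such a basic metabolic response. It doesn't change the choice.

Hold the semen at about 20 °C for the half hour you have tested, protect it from sudden chilling, and warm each subsample briefly to 37 °C just before measuring motility.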